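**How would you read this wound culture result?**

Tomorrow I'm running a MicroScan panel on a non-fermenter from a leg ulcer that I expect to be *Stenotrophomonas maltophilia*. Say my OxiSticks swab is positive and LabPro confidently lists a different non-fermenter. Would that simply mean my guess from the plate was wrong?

**Best answer:** Retest oxidase on one fresh culture, using OxiSticks beside another product such as Bactident, if looking up the same wells as oxidase negative gives *S. maltophilia*. Your guess could still be right. Some isolates of that species read positive with OxiSticks, and because the entry goes into the biotype code, it can produce a confident wrong name by itself.

Don't just edit the entry to match your hunch. Take the oxidase-negative biotype if both products read negative. If either reads positive, get the identity confirmed by another method.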